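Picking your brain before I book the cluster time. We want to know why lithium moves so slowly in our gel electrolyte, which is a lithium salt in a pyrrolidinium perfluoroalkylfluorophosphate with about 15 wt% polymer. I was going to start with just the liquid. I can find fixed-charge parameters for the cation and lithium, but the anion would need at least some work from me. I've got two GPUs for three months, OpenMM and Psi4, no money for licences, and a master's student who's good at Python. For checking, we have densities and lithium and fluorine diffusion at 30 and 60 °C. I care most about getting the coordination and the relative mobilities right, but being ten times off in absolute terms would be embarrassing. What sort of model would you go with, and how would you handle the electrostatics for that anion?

I'd use CL&Pol, a Drude polarizable model, in OpenMM. Full fixed charges can easily make diffusion ten times too slow, while scaling them can distort lithium coordination.

1. Confirm the anion's isomer by fluorine NMR, then optimize several conformers in Psi4.
2. Fit RESP charges across them at about MP2/cc-pVTZ, totalling −1. Restrain the buried phosphorus and carbons, and give phosphorus-bound and carbon-bound fluorines separate types.
3. Put published polarizabilities on heavy atoms and check the total against DFT. Look for the published CL&P FAP parameters before fitting bonded terms.
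4. Apply Thole damping (2.6), Tang-Toennies damping between lithium and the induced dipoles, and Lennard-Jones scaling to avoid counting induction twice.
5. Have your student compare lithium-anion binding scans with DFT, since competing fluorine sites decide the coordination.
6. Run 300 to 500 ion pairs at 1 fs with Drudes at 1 K, preferably using a temperature-grouped Nosé-Hoover thermostat, because Langevin friction alters diffusion. Equilibrate for 20 ns, then budget three runs of at least 100 ns.

Start at 60 °C and reserve 30 °C for validation. Density within 2% and diffusion within twofold, with the right lithium/anion ratio, would be good. If anions cluster away from lithium and diffusion is too slow, rerun with only their charges changed to atomic dipole moment corrected Hirshfeld (ADCH) values from the free program Multiwfn. These avoid fitting buried atoms but may be no better for your anion, so judge them by the same checks.

If it isn't stable after a month, fall back on charges scaled to 0.8. Also compare lithium diffusion with and without polymer early, because a coordinating polymer such as PEO could dominate the slowdown.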